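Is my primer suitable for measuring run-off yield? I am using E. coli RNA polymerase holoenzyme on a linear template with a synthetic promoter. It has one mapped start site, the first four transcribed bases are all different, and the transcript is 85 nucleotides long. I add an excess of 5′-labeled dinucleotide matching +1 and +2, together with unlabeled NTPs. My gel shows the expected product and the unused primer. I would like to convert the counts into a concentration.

Yes, keep your dinucleotide. Trouble arises at starts such as the human mitochondrial light-strand promoter, where three identical bases let a dinucleotide slip or form a dead end. There, the 5′-phosphorylated +1 to +3 trimer is the right primer. Your opening bases all differ, so there is no repeat for the primer to slide along.

Take a sample from the linear phase, divide the run-off counts by the counts in the entire lane, including unused primer, and multiply by the total dinucleotide concentration. That is your concentration of primed transcript.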